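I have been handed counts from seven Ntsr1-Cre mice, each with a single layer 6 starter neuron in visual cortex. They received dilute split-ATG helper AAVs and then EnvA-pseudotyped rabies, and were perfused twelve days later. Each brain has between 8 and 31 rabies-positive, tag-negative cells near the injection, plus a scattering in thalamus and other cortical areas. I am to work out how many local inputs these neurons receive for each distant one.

I can't simply divide. Even split-ATG helpers can leak enough TVA without Cre to admit rabies directly, creating tag-negative local cells that could rival my counts. I need several Cre-negative littermates, injected identically and also perfused at twelve days, since labelling accumulates. After confirming their distant regions are empty, I'll calculate (mean local − mean control)/mean distant. Then I'll redo each brain, subtracting the highest control count instead. Brains that don't exceed it stay in, marked as locally indistinguishable from background. I'll claim a local bias only if it survives.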